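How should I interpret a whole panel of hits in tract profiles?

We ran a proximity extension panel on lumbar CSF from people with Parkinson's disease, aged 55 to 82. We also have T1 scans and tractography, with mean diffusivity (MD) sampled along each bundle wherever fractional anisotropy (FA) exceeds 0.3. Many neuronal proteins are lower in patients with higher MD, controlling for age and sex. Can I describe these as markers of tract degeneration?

Best answer: A CSF concentration and a tract's MD can both depend on the size of the ventricles. Larger ventricles may dilute proteins while putting more fluid into the voxels you sample. CSF diffusivity is about four times that of white matter, so a little contamination raises MD. Together these effects could produce your negative slopes, even with an FA cutoff or adjustment for white matter volume.

Measure total ventricular and intracranial volumes on the T1 scans. Regress the first on the second and standardize the residual, calling it V. Check how V relates to your proteins and MD. Then, for each protein and bundle, fit MD ~ protein + age + sex with and without V in identical patients.

Report both protein coefficients, their confidence intervals, and the attenuation, 1 − (adjusted coefficient / original coefficient). A slope that holds is independent of ventricular size. One that shrinks substantially cannot be separated from enlargement, which may itself reflect real degeneration. Evidence for the mechanism is limited, so let each protein's refit decide your wording.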